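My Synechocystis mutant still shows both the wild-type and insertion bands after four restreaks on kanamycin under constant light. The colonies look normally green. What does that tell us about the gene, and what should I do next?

Your mutant has not fully segregated, which suggests that the gene is essential or important under these conditions, but doesn't yet prove it. Synechocystis carries many chromosome copies, so cells can keep enough mutant copies to resist kanamycin and enough wild-type copies to stay healthy. The normal colour therefore says little about the gene's function.

There are three explanations worth testing together:

- Selection may be too weak, especially if you have stayed at one low concentration. Streak single colonies through 25, 50 and 100 µg/ml kanamycin, going to 200 if they tolerate it. Follow six to eight independent transformants for another three or four rounds.
- The gene may be needed under your growth conditions. Run parallel plates in dim light, around 5 µmol photons per square metre per second, with 5 mM glucose if your background is glucose tolerant. This often lets photosynthesis mutants segregate. Try elevated CO2 if you suspect a role in carbon uptake.
- The wild-type band may be misleading. Include a no-template control to catch contamination, and confirm with a primer pair that can only amplify the intact gene. A PCR for the vector backbone will reveal a single crossover, which leaves both alleles present.

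Compare band ratios between rounds using similar amounts of template, remembering that the shorter wild-type product amplifies more readily. If that band fades, keep going. Once it disappears, grow the strain without kanamycin for a few passages and check that it stays absent. Freeze stocks promptly and compare independent lines, as prolonged selection can favour suppressors.

If the ratio won't move, put a second copy at a neutral site under a regulated promoter, such as copper-inducible petE, and repeat the segregation with it switched on. Losing the native gene only when that copy is present is good evidence of essentiality, and withdrawing copper then lets you study depletion. Inducible CRISPRi is a good fallback if the promoter proves too leaky.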